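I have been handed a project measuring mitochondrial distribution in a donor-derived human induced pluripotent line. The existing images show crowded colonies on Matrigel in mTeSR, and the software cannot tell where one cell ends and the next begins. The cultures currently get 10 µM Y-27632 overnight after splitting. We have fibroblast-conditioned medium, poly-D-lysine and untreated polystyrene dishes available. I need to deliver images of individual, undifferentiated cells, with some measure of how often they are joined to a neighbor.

My first thought is to seed more thinly, but colonies will return once the inhibitor comes out. Junctions rely on ROCK keeping myosin II active, so I need sustained inhibition, paired with a suitable surface and medium.

For human embryonic stem cells, continuous 10 µM Y-27632 in conditioned medium gives attached, separate growth on untreated polystyrene. Keeping our mTeSR on that plastic would mean failed attachment. Poly-D-lysine allows attachment in mTeSR, though with more clustering. Matrigel preserves colonies at 10 µM even in conditioned medium.

That knowledge comes from one laboratory, and I cannot assume it holds for induced cells. I will pilot plastic with conditioned medium and poly-D-lysine with mTeSR, both with continuous inhibitor, seeding 10,000 trypsinized cells/cm² and imaging on days 2–3.

My contact index will be Oct3/4-positive cells with linear E-cadherin at shared borders divided by all Oct3/4-positive cells. Our usual colonies provide the reference. I also need to confirm Nanog, three-germ-layer potential and colony recovery on inhibitor-free Matrigel before calling these cells pluripotent.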